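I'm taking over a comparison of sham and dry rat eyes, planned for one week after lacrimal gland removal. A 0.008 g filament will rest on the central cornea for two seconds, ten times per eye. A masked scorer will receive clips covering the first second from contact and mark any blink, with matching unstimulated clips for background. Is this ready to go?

"Any blink" makes me pause, since a catch-all score can mix responses that move in opposite directions. At this stage, dry eyes can blink less during pressure but frequently on release, and the mixture can pass for hypersensitivity.

For that to happen, though, release blinks must get into the count. These clips end a full second before withdrawal. Even if a blink knocks the filament off early, that blink began under pressure and has already made the trial positive. No trial can be scored positive on a release blink alone.

I'll run it as written, and compare the percentage of clips containing a blink between dry and sham eyes.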